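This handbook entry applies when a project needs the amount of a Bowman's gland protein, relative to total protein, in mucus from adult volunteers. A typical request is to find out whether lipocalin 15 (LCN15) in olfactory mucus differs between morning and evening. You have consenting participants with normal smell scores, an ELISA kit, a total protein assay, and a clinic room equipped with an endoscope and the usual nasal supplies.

Collect by small head-down saline lavage, even when an endoscope is available. Putting a sponge in the olfactory cleft looks more exact and gives more concentrated fluid, but expect only about a tenth as much LCN15 per unit protein. The sponge probably misses much of the deep, patchy olfactory lining and takes up respiratory mucus instead.

1. Ask the participant to kneel and lower their forehead to the floor. Take most care here, because this position is what should let liquid pool in the cleft.
2. Deliver 1 mL of 37°C saline into one nostril. Keep to this volume, since a bigger rinse may wash in more respiratory protein.
3. Maintain the position for one minute, so that secretions can mix into the saline.
4. Hold a tube under the nose as the person stands, because the fluid will drain forward.
5. Freeze the tube immediately in liquid nitrogen and keep it at −80°C to limit degradation.
6. Leave a sponge in the nostril for ten minutes to obtain respiratory mucus for comparison.
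7. Assay total protein and LCN15 in both samples. Try 2.5 µg/mL of protein for ELISA or 2 µg per western lane, and run dilutions to find the working range.
8. Divide LCN15 by total protein to cancel the saline. Low protein concentration is normal in a lavage and is no reason to discard it.
9. Divide the lavage ratio by the respiratory ratio. This enrichment is your check on origin, which neither placement nor yield can provide. Expect a factor of several tens, and look at posture first if you get much less.
10. Record age and allow for it when comparing people, because older adults may read lower by a third or more.

This advice has a narrow evidence base, confined to LCN15. For another target, try each method in one nostril and keep whichever enriches it more. Use sponges if you need undiluted mucus or the participant cannot manage the posture.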